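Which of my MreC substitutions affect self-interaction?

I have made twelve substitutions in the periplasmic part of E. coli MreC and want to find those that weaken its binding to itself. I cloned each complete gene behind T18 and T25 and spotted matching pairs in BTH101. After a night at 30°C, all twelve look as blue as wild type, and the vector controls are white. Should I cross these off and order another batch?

Crossing them off could throw away exactly the mutants you want. Full-length MreC fusions keep their native topology, but they can give a strong signal even when the periplasmic interaction is damaged. Crowding in the membrane or bridging by native partners might explain this.

Retest the same substitutions in residues 33–367. That removes the tail and essentially all of the anchor while retaining the membrane-proximal helices. Put T18 and T25 on the N-terminus and leave out any signal peptide, because you want these fusions in the cytoplasm.

First check that the wild-type fragment is strongly positive against empty vectors. Then spot it beside the mutants, with each change in both fusions, on 40 µg/mL X-gal and 100 µM IPTG overnight at 30°C. Blot any pale ones to exclude degradation. A stable, pale fragment is a candidate however blue its full-length version was.

This readout is qualitative and has not been widely validated, so confirm a few affected and unaffected mutants by cysteine crosslinking of intact MreC in cells.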